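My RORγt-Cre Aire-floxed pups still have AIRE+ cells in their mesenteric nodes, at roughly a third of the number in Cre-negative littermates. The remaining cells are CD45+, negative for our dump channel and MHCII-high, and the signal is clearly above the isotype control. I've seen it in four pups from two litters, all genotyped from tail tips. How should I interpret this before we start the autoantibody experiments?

My best bet is Thetis subset I (TC I) cells that your Cre never reached, so treat these as partial knockouts for now. TC I express AIRE but little RORγt. Up to half look RORγt-negative in two-week-old mesenteric nodes, and RORγt-Cre misses most of those. Cre may also act too late in some RORγt+ cells, and AIRE protein can outlast excision. The next candidate is a population outside the RORγt lineage, particularly CCR7+ migratory dendritic cells. Background is also possible, because isotypes control poorly for nuclear staining.

The quickest test is to co-stain AIRE with RORγt, CCR7, CD11c and NCAM1. NCAM1+ survivors suggest TC I, even without RORγt. RORγt+ survivors suggest late or inefficient deletion, whereas NCAM1-negative, RORγt-negative, CCR7-high cells equally abundant in both genotypes suggest dendritic cells. Include Aire-null nodes if available, or look for AIRE's nuclear speckles on a cytospin.

Then sort the residual cells and PCR for floxed and deleted alleles, with T cells as your deletion control, since tail DNA cannot report excision in these cells. If they are fully deleted, check whether your antibody could recognize a truncated product.

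If they are TC I, use Vav1-iCre or Aire-null marrow chimeras for broader deletion, accepting that other blood lineages lose Aire too. For escape in RORγt+ cells, switch to flox/null breeders so Cre has only one allele to cut, using Cre-negative flox/null controls. That won't fix cells with essentially no Cre. If the cells are another lineage, go ahead and limit your claim to AIRE in RORγt-Cre-targeted cells.

You can start aging cohorts and banking serum meanwhile, but confirm that thymic epithelial AIRE is intact. Until the residual cells are explained, a negative autoantibody result would mean little.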